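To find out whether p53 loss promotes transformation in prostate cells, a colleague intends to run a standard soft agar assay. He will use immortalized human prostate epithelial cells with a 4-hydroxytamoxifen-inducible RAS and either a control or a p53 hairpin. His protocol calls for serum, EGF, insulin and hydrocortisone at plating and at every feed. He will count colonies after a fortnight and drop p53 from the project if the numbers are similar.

The plan needs a second feeding schedule before it can support dropping p53. In p16-silenced human mammary epithelial cells with TERT, SV40 small T and ER-HRAS V12, uninterrupted EGF, insulin and hydrocortisone permit many colonies despite intact p53, and knockdown adds little. With the three withheld for the first three days, controls form fewer colonies and knockdown cells substantially outnumber them. That schedule is workable there, without being proven better side by side. For prostate cells it is a reason to check, starting from the mammary recipe.

1. Prepare one batch each of control and knockdown cells, and confirm knockdown by Western blot. Wash away the supplemented medium.
2. Split each batch between continuous and delayed supplementation, in triplicate on the same day. Separate runs would let cell batch or knockdown strength pass for an effect of schedule.
3. On 2 ml of 1% agar, plate 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Delayed wells keep the serum but get none of the three supplements in either layer.
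4. Cover every well with 1 ml of DMEM containing 500 nM 4-hydroxytamoxifen. Only continuous wells receive 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone from the start, in the layers and overlay.
5. After three days, which is a working interval rather than an established optimum, replace all overlays with DMEM containing inducer and all three supplements at those concentrations.
6. Change the medium again after one week. Count at two weeks, comparing knockdown with control within each schedule.

Separation under continuous feeding would let him keep his usual protocol. Separation only in delayed wells would mean that p53 limits colony formation after transient supplement withdrawal. No separation under either calls for checking p53 function, knockdown, RAS induction and viability. He should add the delayed wells and keep p53 in the project until both schedules are counted.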